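A weakness may stay invisible until conditions expose it. Steroid-treated zebrafish larvae can have normal-looking muscle although their wasting genes are active. Warming them to provoke swimming brings out fibre detachment, probably because resting animals pull too gently on their weakened fibres to tear them.

Similarly, cells depleted of the export protein SEC23A deliver small amounts of cargo to their surface almost normally, but fall behind with large amounts. A related protein probably covers light demand. Both defects escape an undemanding test.

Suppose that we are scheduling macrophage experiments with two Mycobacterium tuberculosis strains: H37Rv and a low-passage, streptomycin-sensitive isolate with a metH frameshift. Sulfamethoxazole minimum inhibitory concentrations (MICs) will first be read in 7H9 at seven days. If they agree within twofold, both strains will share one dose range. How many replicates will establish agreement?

Agreement is being sought outside the conditions of use, where a backup can disguise a defect however often we measure. The isolate's faulty methionine synthase, MetH, corresponds to the depleted export protein, and a second synthase, MetE, covers for it. Here, however, exposure takes a signal instead of extra work. Vitamin B12, absent from 7H9 but apparently available in macrophages, represses MetE. Folate is then trapped, and the isolate's MIC can fall steeply. Well-replicated agreement could thus lead to doses far too high to resolve its response.

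Before fixing replicate numbers, pilot the isolate and MetH-intact H37Rv without B12, with B12, and with B12 plus 1 mM methionine. Start at 1 µM B12 and titrate until the MIC stabilises. Cover 0.03–64 µg/mL sulfamethoxazole, confirm drug-free growth in each medium, and base replication and doses on the B12 results.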